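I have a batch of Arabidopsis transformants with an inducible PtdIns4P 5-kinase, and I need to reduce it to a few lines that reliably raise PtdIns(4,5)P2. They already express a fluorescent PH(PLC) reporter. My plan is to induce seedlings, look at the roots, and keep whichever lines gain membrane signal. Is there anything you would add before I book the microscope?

Do not discard anything on those images. This reporter can stay cytosolic in roots even when the lipid rises massively, so you could lose your best lines.

Measure every line and the parent, induced and mock-treated, in at least triplicate, by ³²P labeling and thin-layer chromatography or by phosphoinositide mass spectrometry. Keep lines with parent-like mock levels whose PtdInsP2 share of phospholipid and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response.

Use the microscope to look for a differently colored PtdIns4P sensor, PH(FAPP1), leaving the plasma membrane. That supports kinase activity without quantifying the product.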